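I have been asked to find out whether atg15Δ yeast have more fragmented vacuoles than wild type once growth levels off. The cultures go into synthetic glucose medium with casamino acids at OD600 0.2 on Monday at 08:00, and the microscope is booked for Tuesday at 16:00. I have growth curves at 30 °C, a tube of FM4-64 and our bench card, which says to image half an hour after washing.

At 32 hours these cells will be in early stationary phase, and the card's timing is for log phase. Dye will move much more slowly, so I should allow wild type about 3 hours. The mutant is slower still and may have dye in endosomes even then. I could easily score those dots as the very fragmentation I am looking for.

Tuesday had better be a pilot. I will pulse with 2 µM dye for 5 minutes and compare chases of 3, 4 and 5 hours at 30 °C, using each culture's cell-free spent medium throughout to avoid refeeding. For each strain, I will count cells with clear rims and cells with surface or punctate signal, then take the shortest chase whose rims reliably match the vacuoles in transmitted light.

For the real run, I will stagger pulses to finish together and include wild type at the mutant's chase. Longer waits are not proven to work in atg15Δ. If labelling stays partial, I will judge morphology by transmitted light and report the incompletely labelled fraction.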